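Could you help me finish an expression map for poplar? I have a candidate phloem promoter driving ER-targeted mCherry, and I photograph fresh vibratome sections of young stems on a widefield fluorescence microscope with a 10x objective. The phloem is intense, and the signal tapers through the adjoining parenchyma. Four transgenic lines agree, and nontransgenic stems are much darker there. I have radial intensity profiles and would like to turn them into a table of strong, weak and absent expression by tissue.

A table made straight from those profiles could credit the parenchyma with expression that belongs to the phloem. Even with a signal peptide and retention signal, some mCherry may end up free in the cytosol, from where it can enter neighboring cells through plasmodesmata. Your four lines would all reproduce that taper, and the nontransgenic stems address only autofluorescence. Widefield blur can add a taper of its own.

Here is how I would build the table.

First, take fresh sections to a confocal and use a high-magnification objective. Find intact parenchyma cells below the cut surface and collect thin slices through their nuclei. Set the exposure for the parenchyma, then image the phloem separately.

Second, record the pattern in each tissue. This matters most. ER-localized protein outlines a dark nucleus and extends as a network, whereas free protein occupies both nucleus and cytoplasm. The vacuole presses everything into a thin peripheral layer in these cells, so the nucleus is the easiest place to tell them apart. Fluorescence that runs across walls without regard to cells suggests spillover.

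Third, relate that pattern to distance from the phloem. Filled nuclei that grow fainter outward point to protein movement. Your present profiles alone cannot separate this from graded transcription.

Fourth, enter a tissue as expressing only if it has clear ER signal, bearing in mind that recently divided cells can inherit it. Enter tissues with only free signal as "probably receiving mobile protein; weak expression not excluded."

Fifth, verify the edge with RNA in situ hybridization, or put ER-targeted YFP or a bulky tandem fluorophore behind the same promoter. Loss of the taper at matched sensitivity would suggest a reporter artifact.

This behavior is known from Arabidopsis roots, and there is no correction factor to apply to your profiles. It could be negligible in your stems, which the nuclear images will help you judge.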